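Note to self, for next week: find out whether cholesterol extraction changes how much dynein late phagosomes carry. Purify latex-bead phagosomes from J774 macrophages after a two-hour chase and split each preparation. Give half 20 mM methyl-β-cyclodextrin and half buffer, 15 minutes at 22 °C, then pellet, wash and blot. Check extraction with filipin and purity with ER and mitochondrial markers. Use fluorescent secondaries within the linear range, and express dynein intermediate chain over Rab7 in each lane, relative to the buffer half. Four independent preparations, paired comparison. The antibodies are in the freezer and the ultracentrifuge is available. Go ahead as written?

Splitting each preparation gives both halves the same phagosome age and starting composition, so the paired comparison is sound. Filipin will show whether extraction worked, the organelle markers cover the likeliest contaminants, and linear fluorescent detection makes the band intensities usable. Treating isolated phagosomes also removes any effect of cyclodextrin on uptake or maturation.

I am less comfortable dividing by Rab7. That ratio represents dynein per phagosome only if Rab7 per phagosome is unchanged by treatment. Rab7 is held in the membrane by geranylgeranyl groups, and 20 mM cyclodextrin will substantially alter that membrane and might help release lipid-anchored proteins. Rab7 also recruits dynein through RILP, so the two could well leave together. If each fell by half, I would get a ratio of one and conclude that nothing had happened. If only Rab7 fell, I would report a gain in dynein. I don't know that Rab7 will be lost, but nothing in the plan would distinguish its loss from poorer recovery of the pellet, and four preparations would just reproduce the bias.

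Equal starting volumes won't rescue this, since pelleting and washing latex-bead phagosomes can lose different amounts from each tube. Total protein is a doubtful substitute because extraction may strip other proteins too, and another membrane marker would need its own assumption of stability. The beads themselves are the natural denominator. Cyclodextrin cannot extract them, they track the number of phagosomes recovered, and their concentration can be read by turbidity against a bead dilution series in a few minutes.

I'll go ahead next week with one change, which is to measure beads in each half after the final wash, load equal bead numbers, and express dynein intermediate chain per bead relative to the buffer half. Rab7 stays on the blot as a second outcome, also per bead. If it holds steady, the two normalisations should agree, and if it falls, I'll report that alongside the dynein result and rely on the per-bead value.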